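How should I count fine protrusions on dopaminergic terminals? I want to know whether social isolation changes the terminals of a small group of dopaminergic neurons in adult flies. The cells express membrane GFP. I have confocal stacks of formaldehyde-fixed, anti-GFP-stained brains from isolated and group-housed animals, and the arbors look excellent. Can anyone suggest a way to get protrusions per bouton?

Best answer: Thin filopodia can vanish during fixation while the arbor keeps its shape. This happens on the boutons of adult fly s-LNv clock neurons, which bear many in life. It may not hold for your cells, but if it does, your counts will be low and an isolation effect could disappear. Brighter staining cannot restore lost structures.

Count in fresh, unfixed brains. Dissect one at a time in physiological saline, settle it on poly-lysine-coated glass and image native GFP with a water-immersion objective at low power. Aim to finish in about 15 minutes, sooner if pilot stacks show beading or swelling. Alternate housing groups at the same time of day, score blind and calculate one filopodia-per-bouton value for each brain. Match reporter, copy number and temperature, since both membrane reporters and temperature may affect remodelling.

To test your fixative, image the same terminals before and after treatment in both groups. Retention is the fixed count divided by the live count. Until you know it, use your existing stacks only for gross arbor shape.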